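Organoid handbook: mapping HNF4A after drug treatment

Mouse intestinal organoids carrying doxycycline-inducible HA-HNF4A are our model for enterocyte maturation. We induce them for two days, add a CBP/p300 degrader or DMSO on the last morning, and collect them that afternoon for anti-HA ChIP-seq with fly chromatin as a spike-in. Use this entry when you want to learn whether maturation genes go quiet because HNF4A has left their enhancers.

1. Grow pilot domes on the full schedule and compare nuclear HA by quantitative western. Losing CBP/p300 even briefly may push transgene expression up. Support for this is limited to a single cell line, so organoids need their own check.

2. If the levels disagree, hold the DMSO condition fixed and try several doxycycline concentrations with degrader. Adopt the one giving equal nuclear HA. This step matters most, because surplus HNF4A can keep peaks tall while each molecule binds more weakly. Fly chromatin adjusts for technical variation and cannot compensate for that surplus.

3. Reserve organoids from the actual ChIP collection and blot for HA, CBP and p300, since induction and degradation can vary between passages.

4. Measure signal at enhancers that carried abundant CBP/p300 before induction, then at sites that carried little. Avoid relying on peak totals, because a displaced factor may scatter into more peaks.

5. Conclude that HNF4A stays bound without CBP/p300 only if signal holds with equal HA and confirmed depletion. That conclusion covers only the hours of treatment.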